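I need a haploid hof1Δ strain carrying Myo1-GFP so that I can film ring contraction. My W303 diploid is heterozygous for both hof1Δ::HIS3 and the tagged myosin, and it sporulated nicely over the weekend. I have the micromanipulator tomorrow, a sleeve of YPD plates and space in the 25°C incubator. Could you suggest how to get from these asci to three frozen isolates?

Whether a W303 hof1Δ spore forms a colony depends on the medium as well as the temperature. At 25°C these spores die on YPD, whereas most grow on synthetic glucose medium, so your plates could cost you every useful segregant.

Pour synthetic complete agar today. Per litre, use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Digest normally, dissect straight onto it and incubate at 25°C, allowing roughly four to seven days.

Score the deletion on synthetic plates lacking histidine, then divide the number of mutant colonies by the number of HOF1 colonies. Good recovery gives a value near one. Choose three small, GFP-positive mutants from separate tetrads and freeze them promptly. Unusually vigorous ones may have adapted or gained suppressors.

Grow patches and freezer cultures in synthetic medium at 25°C too, because rich medium also harms established mutants. Gentle conditions can conceal defects, so compare samples in both media before you describe contraction as normal.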